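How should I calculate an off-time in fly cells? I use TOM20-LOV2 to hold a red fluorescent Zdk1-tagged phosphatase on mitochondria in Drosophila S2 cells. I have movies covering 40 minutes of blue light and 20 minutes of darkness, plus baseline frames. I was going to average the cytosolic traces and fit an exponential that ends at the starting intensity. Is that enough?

That fit assumes recapture, which good release and quick LOV2 reversion cannot guarantee. Your anchor tends to aggregate and may leave cargo stranded. Check each cell for clumps and mitochondrial return, then fit its bleach-corrected trace with F(t) = P + A·exp(−kt), leaving all parameters free. Report plateaus, the fraction recovering, and ln(2)/k for recovering cells. If return is poor, try moxBFP flanked by coiled-coil linkers between TOM20 and LOV2, still budgeting to lose half. That estimate comes only from GEF-H1 in human cells, so let your movies decide.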